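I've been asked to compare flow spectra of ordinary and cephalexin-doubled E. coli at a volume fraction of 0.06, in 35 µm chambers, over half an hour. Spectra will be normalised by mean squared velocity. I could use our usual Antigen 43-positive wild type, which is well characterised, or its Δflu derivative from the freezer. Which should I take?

A simple difference in overall speed doesn't trouble me, since the normalisation takes out the velocity scale. What I haven't justified is calling the drug a pure change of length. If it also changes what cells do on contact, a crowded sample will report both effects, and watching lone swimmers won't warn me.

Cephalexin elongation can indeed strongly promote clumping through Antigen 43, though no one knows why. In the wild type I might read moving aggregates as stronger collective flow. I can't be sure of that direction, but I'd be tempted to believe it, even though the sparse evidence in dispersed cells gives longer ones weaker or equal collective motion.

So I'll plan on Δflu for both lengths. I'll inspect both strains, treated and untreated, after half an hour at 0.06, to see whether the parent clumps and the deletion prevents it. I'll also need untreated mutant and parent to agree in collective motion and chemotaxis, and the elongated mutant to swim normally.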